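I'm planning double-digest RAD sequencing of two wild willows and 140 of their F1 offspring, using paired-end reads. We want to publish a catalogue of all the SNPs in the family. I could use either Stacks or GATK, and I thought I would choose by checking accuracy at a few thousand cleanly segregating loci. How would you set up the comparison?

Include the loci that don't segregate, because your catalogue will inherit any false SNPs there. In cassava genotyping-by-sequencing, Tassel 3 can produce roughly 30 times more spurious SNPs than GATK 3.4 while looking just as good at segregating markers. That ratio isn't established for willow or Stacks, so measure your own.

Drop unrelated trees, repeats and fixed non-reference sites. After genotype quality filtering, require about 80% of trees called, with no minor allele frequency (MAF) cutoff. Then sort sites by their heterozygous fraction, Ho.

| Site | Implied cross | Errors to count |
|---|---|---|
| Ho <0.2 | AA×AA | Minor-allele carriers |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous offspring |

This scoring rests on inheritance and is untested against independent genotypes. Adjust quality cutoffs until both callers make equally many calls in the middle two classes. If either then gives many low-Ho SNPs, discard those sites before using its output. If both give few relative to segregating SNPs, choose on the remaining errors.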